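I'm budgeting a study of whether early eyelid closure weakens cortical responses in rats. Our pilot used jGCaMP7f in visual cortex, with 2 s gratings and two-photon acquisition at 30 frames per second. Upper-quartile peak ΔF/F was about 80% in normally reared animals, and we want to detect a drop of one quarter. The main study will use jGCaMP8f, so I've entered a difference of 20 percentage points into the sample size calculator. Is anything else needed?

Change that difference before choosing a sample size. In anaesthetized mouse V1 imaged this way, jGCaMP8f peaks are roughly 0.4 times those of jGCaMP7f, despite its stronger single-spike signal. Frames taken every 33 ms miss short peaks, and there is probably less accumulation during sustained firing.

Provisionally, your control score becomes 80% × 0.4 = 32%, so a one-quarter drop is just 8 points. Scatter may not shrink in proportion.

The mouse factor is unverified for your rats, so measure it. Image normally reared animals with each indicator, matching gratings, frame rate, expression time, anaesthesia, trial count and processing. Select cells by a stimulus-evoked increase on one-way ANOVA at P < 0.01, with no amplitude minimum. Divide the new indicator's score by the old one's, and multiply your pilot benchmark by that ratio. Then calculate power from the between-rat standard deviation with jGCaMP8f.

If timing matters little, consider jGCaMP8m or jGCaMP8s, whose mouse factors are around 0.85 and 1.9. Whichever you choose, use it in both rearing groups.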